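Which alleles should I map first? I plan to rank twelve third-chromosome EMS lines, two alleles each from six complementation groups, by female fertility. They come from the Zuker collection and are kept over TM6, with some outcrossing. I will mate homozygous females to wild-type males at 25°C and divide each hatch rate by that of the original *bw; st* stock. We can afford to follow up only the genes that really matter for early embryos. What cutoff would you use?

Check your denominator before choosing a cutoff. Zuker *bw; st* mothers can hatch only about half their eggs, whereas partly outcrossed mutant/TM6 mothers exceed four-fifths. That shifts every deficit by roughly 30 points and changes which lines pass.

Run both controls, scoring 300 to 400 eggs per genotype across several collections after 48 hours. If the parent falls short, DAPI-stain at least 150 eggs per cross at 50 and 90 minutes, adding a sperm tail marker. Take cycle ≈ 1 + log2(nuclei) through cycle 8, then judge by peripheral nuclei. Compare stages with all eggs, and again after dropping those that have not completed cycle 1 from every genotype. Report both, with the fractions dropped.

I expect the parent's failures to come at or before first mitosis, from arrest or missed fertilization. Controls that still differed after the exclusion would change my mind, and I would then try outcrossing.

This comparison misses the earliest mutant defects and cannot apportion hatching loss. Prioritize genes whose two alleles both lag behind converged controls, and confirm them by transgenic rescue.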